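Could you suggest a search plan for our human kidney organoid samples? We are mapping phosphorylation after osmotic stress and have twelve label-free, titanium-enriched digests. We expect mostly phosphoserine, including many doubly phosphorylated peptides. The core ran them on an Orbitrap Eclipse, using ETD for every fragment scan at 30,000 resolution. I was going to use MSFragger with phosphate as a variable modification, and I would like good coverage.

ETD spectra form when a transferred electron triggers backbone cleavage, usually leaving side-chain phosphates in place. Energetic HCD, from roughly NCE 35 upward, instead knocks most of them off, and that is when an offsets-only labile search wins. Since all your scans used ETD, your original plan fits.

Allow three variable additions of 79.96633 on S, T and Y, score c and z ions, and accept matches at 1% FDR. Then perform your normal site localization. The retained phosphates will help you place both sites in your doubly modified peptides.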